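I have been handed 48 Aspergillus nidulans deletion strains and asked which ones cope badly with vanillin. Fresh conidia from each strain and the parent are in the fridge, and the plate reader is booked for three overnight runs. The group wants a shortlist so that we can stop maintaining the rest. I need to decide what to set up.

Normally I would shortlist by overnight absorbance, but a mutant can match its parent in wells and still struggle on agar. That warning rests on limited furfural evidence, so I will check it for vanillin by running all 48 both ways, at moderate and strong doses calibrated on the parent. I will score germination, lag, liquid inhibition and radial extension separately. For extension, I will divide each mutant's treated/untreated rate ratio by the parent's, looking for values reproducibly below one, beyond parental scatter. Only strains showing no sensitivity in either format can go.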